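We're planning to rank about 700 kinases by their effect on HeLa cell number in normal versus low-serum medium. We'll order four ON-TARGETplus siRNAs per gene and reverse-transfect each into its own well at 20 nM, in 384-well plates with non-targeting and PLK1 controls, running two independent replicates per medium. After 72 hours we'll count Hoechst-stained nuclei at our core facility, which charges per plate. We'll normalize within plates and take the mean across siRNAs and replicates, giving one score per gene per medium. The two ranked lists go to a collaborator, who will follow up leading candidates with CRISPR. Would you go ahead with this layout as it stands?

We have a sensible assay for a first pass. PLK1 shows whether transfection works in each medium, non-targeting wells provide a baseline, and within-plate normalization handles plate shifts and the overall slowing in low serum. Seventy-two hours may miss some stable proteins, but we can accept that when nominating candidates.

Now we count plates. Four siRNAs for 700 genes take 2,800 wells, and two media with two replicates bring that to 11,200. At about 280 sample wells per plate, leaving room for controls and an unused border, we pay for 40 plates. If we pool each gene's four siRNAs, we need three plates per medium per replicate, or 12 altogether.

What do the other 28 buy us? Separate wells show whether independent siRNAs agree, which helps distinguish real effects from seed-driven toxicity. But we plan to average that information away and hand over one score, so a single toxic siRNA can still pull a gene up the list. We could analyse concordance instead, but our collaborator's CRISPR work already supplies an independent test of the leading candidates.

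Pooling has costs of its own. A pool can still have off-target effects, although each sequence falls to 5 nM at the same total dose, which tends to reduce them while usually preserving knockdown by the potent members. We also lose some averaging of well noise, with two wells per score instead of eight. That will shuffle genes with small effects, but should matter much less for the strong candidates we intend to pass on, though labs report mixed results on whether pools rank genes as reproducibly as averaged singles.

As it stands, we risk paying more than three times as much for imaging with little gain in the shortlist. We should pool the four siRNAs per gene at 20 nM total and keep the controls, both media and both replicates.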